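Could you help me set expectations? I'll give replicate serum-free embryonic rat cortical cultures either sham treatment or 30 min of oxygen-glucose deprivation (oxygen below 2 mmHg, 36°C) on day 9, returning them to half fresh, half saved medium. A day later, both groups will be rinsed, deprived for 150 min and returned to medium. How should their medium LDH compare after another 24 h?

Let's draw the timeline: a brief deprivation on day 9, a day of recovery, a severe deprivation, and then 24 hours of LDH collection. That is the usual arrangement for ischaemic tolerance. A sublethal stress triggers protective gene expression and dampens later excitotoxic injury, and a day is enough for this to develop.

We should ask whether the first 30 minutes could simply kill the vulnerable neurons. Their LDH would be discarded at the rinse, so the pretreated wells would later release less and look protected. To explain a fall of a third or more, though, we would need to lose about that share of the neurons that the severe insult would otherwise kill. Day 9 cortical cultures are still fairly resistant, and 30 minutes at 36°C is only a fifth of the injuring exposure, so we expect little death. Returning half the saved medium also limits the stress of the medium change, which the shams share. We can confirm this cheaply by assaying the medium removed before the second deprivation, where the groups should be similar.

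So we expect the preconditioned cultures to release less LDH than the sham-pretreated ones, with roughly 30–50% less injury-related release as a working estimate. The 150 minutes should cause substantial death in the shams, and protection should be partial, leaving the preconditioned wells above an uninjured baseline. The exact gap will vary with culture density and maturity, but the likeliest reading of it is real tolerance.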